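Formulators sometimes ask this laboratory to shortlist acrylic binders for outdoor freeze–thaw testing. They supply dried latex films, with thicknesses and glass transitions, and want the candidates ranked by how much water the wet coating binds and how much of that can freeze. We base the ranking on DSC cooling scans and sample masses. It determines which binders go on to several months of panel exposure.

The natural first move is to add water to dry film in the pan and cycle it. That can hide freezing bound water and miss up to half of all bound water, so a slow absorber could be shortlisted undeservedly.

1. Weigh dry pieces of matched thickness and annealing history, because both can affect uptake.
2. Immerse them in excess deionized water for seven days so that water can penetrate. The ranking depends chiefly on this step.
3. Weigh duplicates daily, because this duration rests on few formulations. Flag binders that are still gaining.
4. Seal, weigh, then heat, cool and heat between −60 and 60 °C at 5 °C/min. Use the next cooling scan, which separates free water near −20 °C from freezing bound water near −45 °C.
5. Divide peak heats by a stated crystallization enthalpy, and subtract free from total water to obtain bound water. Normalize by dry mass so that binders are comparable.
6. Before ranking, check against weight gain and soak longer wherever the cold peak is missing, since hydration may be incomplete.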